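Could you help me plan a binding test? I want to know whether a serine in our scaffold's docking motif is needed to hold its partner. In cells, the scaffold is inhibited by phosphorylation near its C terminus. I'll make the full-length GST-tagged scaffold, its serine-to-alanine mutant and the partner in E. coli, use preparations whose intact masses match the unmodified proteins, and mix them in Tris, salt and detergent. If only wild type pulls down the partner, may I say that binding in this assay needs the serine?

A pull-down band appears when enough partner stays on the bait through the washes, so it reflects both the bait's sequence and any modifications it carries. In cells, a mutation can change both. Overexpressed GEF-H1 S399A loses IKKε binding in HEK293T cells at least partly because phosphorylation rises at inhibitory S886. That kind of experiment calls for a double mutant that also removes the inhibitory site.

Your proteins start out unmodified, and your buffer contains no ATP. They will stay unphosphorylated, so inhibitory phosphorylation cannot explain a difference between them. The single mutant is enough.

Load equal amounts of wild-type and mutant scaffold onto glutathione beads, with GST alone as the background control. Add the same concentrations of partner to each, wash identically, and measure retained partner relative to bait. As with any substitution, confirm that the mutant is soluble and folded. If wild type binds and the folded mutant stays at background, report that the serine is needed for detectable binding under these conditions.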